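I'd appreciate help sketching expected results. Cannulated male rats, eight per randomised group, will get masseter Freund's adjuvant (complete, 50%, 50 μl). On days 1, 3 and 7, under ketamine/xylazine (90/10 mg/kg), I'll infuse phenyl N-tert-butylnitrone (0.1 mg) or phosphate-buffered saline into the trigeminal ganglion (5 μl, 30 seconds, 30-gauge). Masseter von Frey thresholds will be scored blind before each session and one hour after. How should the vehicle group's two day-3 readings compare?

On the face of it, the two readings should match. The masseter is still inflamed on day 3, so the baseline threshold should be low, and saline has no analgesic action.

The procedure could move the second reading, though. Infusing 5 μl may cause some local pressure or irritation, but the much larger issue is the anaesthetic. Ketamine/xylazine at 90/10 mg/kg gives roughly 45 to 90 minutes of anaesthesia in rats, with sedation lasting hours, and both drugs are analgesic. Your first reading comes from an alert animal and your second from one that is still down or barely recovering. Blinding and randomisation cannot remove this, and if both groups reach the cutoff, any effect of the nitrone will be hidden.

Switch to a few minutes of isoflurane, or infuse awake, habituated rats through the cannula, and confirm that vehicle thresholds are back at baseline by one hour.

As designed, expect the vehicle group's second reading to be much higher than its first, with some rats not withdrawing at all.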